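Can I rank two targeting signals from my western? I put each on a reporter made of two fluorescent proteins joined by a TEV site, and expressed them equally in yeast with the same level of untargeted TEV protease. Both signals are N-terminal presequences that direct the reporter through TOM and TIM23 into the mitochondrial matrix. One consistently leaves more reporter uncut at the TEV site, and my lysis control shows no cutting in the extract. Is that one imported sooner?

Yes, that is the reasonable reading. Such blots become unreliable when an organelle takes in folded proteins with their partners, as peroxisomes do. The protease can then probably travel in on the reporter and cut it there, so you would have to image where the severed fragment ends up.

Your reporter goes through TOM and TIM23, which require it to unfold and so shed any bound protease. Import should therefore protect it. Divide the TEV-uncut signal by the total reporter signal in each lane, average across replicates, and prefer the presequence with the larger fraction.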